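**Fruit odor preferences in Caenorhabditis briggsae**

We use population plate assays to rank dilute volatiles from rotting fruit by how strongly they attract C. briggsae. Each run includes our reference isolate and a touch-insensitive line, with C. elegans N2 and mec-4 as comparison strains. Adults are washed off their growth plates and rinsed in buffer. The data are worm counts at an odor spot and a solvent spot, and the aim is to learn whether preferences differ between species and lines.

1. **Watch each line after a practice wash.** Washed C. elegans mec-4 clumps for about 15 minutes. That figure comes from one allele and may not carry over to C. briggsae, so time each line yourself.
2. **Load plates that carry no odorant or azide.** Place the worms centrally on unseeded 9 cm agar and draw off spare liquid so that they can crawl.
3. **Give every line 15 minutes, or longer if the slowest needs it, and confirm dispersal.** This is the most important step. Volatiles evaporate and spread while clumped worms sit still, so an immediate start should understate their attraction, although the size of the error is unmeasured. Discarding worms at the origin or prolonging the run leaves odor exposure unequal.
4. **Create the gradient.** Place 1 µL of diluted volatile on one side and 1 µL of solvent on the other. All lines now encounter it fresh.
5. **Add 1 µL of 1 M sodium azide to both spots 5 minutes later.** Applied at loading, it could paralyze worms exploring an odorless plate. The interval is a working convention that has not been optimized.
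6. **Leave all plates for 2.5 hours at 18–22°C.** A fixed period beyond 2 hours lets slow animals arrive, and warmer conditions can alter the outcome.
7. **Count paralyzed worms in equal areas centered on the spots.** The index is (odor − control) / (odor + control). Adding animals from elsewhere would push sluggish lines toward zero.
8. **Check the run.** Note the fraction trapped, because sparse counts give unreliable indices. Include several dilutions, as well as solvent-only plates, which should score close to zero.
9. **If a line stays clumped, cross-check without washing.** Pick about 20 worms of each line onto an empty plate to lose adhering food, then move them to a 6 cm assay plate. Expect considerable noise from so few animals.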